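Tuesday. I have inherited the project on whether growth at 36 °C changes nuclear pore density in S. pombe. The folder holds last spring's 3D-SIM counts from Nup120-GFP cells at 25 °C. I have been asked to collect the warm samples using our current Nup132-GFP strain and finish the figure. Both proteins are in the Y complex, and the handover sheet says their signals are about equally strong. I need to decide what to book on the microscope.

I can't use spring's numbers as my reference. Swapping nucleoporins can itself shift the count, even between similarly bright Y-complex partners, and I would mistake that for a temperature effect. Too little is known to predict the shift, so I'll first image both strains at 25 °C over independent cultures to establish the new baseline.

After that, every booking needs stage-matched Nup132-GFP cells from both temperatures. I'll divide each nucleus's density by that day's 25 °C mean and plot the ratios by replicate.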